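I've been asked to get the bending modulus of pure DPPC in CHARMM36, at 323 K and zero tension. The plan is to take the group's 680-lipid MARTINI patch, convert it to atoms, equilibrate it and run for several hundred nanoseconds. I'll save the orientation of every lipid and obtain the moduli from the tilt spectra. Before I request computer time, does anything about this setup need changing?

First I should match the box to the analysis. Size would worry me if I were fitting correlations between the two leaflet surfaces. Those fits use only wavevectors below the point where the leaflets stop undulating together, which is about 25% lower for DPPC in CHARMM36 than in MARTINI. Keeping as many usable wavevectors then takes nearly twice the lipids.

But my moduli will come from tilt spectra, which have no such requirement and can work with about 650 lipids. I'll keep the 680, check convergence across time blocks as usual, and submit the request.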